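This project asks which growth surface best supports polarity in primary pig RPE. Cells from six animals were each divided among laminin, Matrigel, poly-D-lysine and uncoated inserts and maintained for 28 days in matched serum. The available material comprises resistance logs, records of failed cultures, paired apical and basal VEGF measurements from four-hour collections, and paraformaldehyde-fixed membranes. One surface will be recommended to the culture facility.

**Primary outcome.** Surfaces will be ranked by BEST1 localization. We will stain 10 µm frozen cross-sections for BEST1 and nuclei and image them at about 63×. Summed fluorescence will be divided by signal area separately for the basolateral and apical sides. The index is the basolateral result divided by the apical result, with values above one denoting correct polarity.

**Rationale.** Four-hour VEGF ratios can be level or reversed on coatings despite correct cell polarity. Selecting on them could give uncoated inserts an undeserved lead.

**Decision rule.** Indices will be averaged within each animal and surface, then across animals. Differences within the variation among animals will count as ties, to be settled by resistance, epithelial morphology and culture success. Resistance will remain continuous, since a cutoff of 200 Ω·cm² would exclude many ordinary porcine cultures.

**Supporting outcomes.** The selected surface should show unbroken ZO-1 borders, circumferential actin and few mesenchymal cells. VEGF concentrations will be multiplied by compartment volumes and reported without changing the ranking. Any repeat collection will last about 24 hours, although this is not proven to remove coating effects.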